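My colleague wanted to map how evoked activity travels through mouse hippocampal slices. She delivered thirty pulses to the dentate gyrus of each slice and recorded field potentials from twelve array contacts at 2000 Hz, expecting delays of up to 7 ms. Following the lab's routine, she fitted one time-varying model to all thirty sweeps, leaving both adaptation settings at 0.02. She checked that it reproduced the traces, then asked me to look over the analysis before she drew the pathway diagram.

The diagram should wait, because reproducing the traces does not establish that the arrows are right. A General Linear Kalman Filter fitted across sweeps at this rate and setting is prone to overfitting, and artificial connections can rival those of the real origin.

She should refit the sweeps one by one, retaining 0.02 and using fourteen lags to reach 7 ms. Each set of lag matrices gives A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). The arrow from j to k should carry the squared partial directed coherence, |A_kj|² / Σ_m |A_km|², averaged over the thirty fits and her frequency band. This damps the errors, though maxima will appear later. Keeping the combined fit would mean properly downsampling or greatly reducing the constants.

Guidance on these settings is sparse and does not come from slices, but her stimulation site provides a check. She should bootstrap, across slices, the dentate contact's lead in peak summed outflow over the best other contact. I would accept the diagram if the 95% interval lies above zero, the timing and targets are plausible, and modest parameter changes leave it intact.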